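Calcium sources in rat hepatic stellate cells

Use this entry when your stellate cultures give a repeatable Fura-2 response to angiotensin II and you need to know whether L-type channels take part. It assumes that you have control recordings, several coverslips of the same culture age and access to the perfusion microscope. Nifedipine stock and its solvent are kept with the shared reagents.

Do not pretreat coverslips away from the microscope. As little as 1 µM nifedipine can raise calcium in lung fibroblasts and certain other non-excitable cells. The effect is not well characterised, so steps 3 and 4 check for it in ours.

1. Depolarise first with about 50 mM KCl, omitting the same amount of NaCl to preserve osmolarity. Weaker solutions may miss channels. Then apply angiotensin II to confirm responsiveness. If only the agonist works, go to step 8, because L-type involvement is unlikely.

2. Wrap the nifedipine reservoir in foil and set brief 340/380 nm exposures every 5–10 seconds. This limits ultraviolet breakdown of the drug.

3. On a new coverslip, acquire two minutes in plain buffer, then five to ten minutes in 1 µM nifedipine without pausing. Repeat with vehicle. This recording is essential, since an unseen elevation or store-depleting transient can resemble block, while a continuing climb can hide it.

4. Calculate ΔR = R − R₀ cell by cell, using the background-corrected ratio and its pre-drug mean. Treat a rise as real when it exceeds vehicle and noise, with 340 nm fluorescence going up and 380 nm going down. Opposite movements help exclude optical artefacts.

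5. If calcium rises, abandon nifedipine for this question. Arithmetic cannot reverse changes in stores or signalling. Put a structurally unrelated blocker, such as diltiazem, through steps 3 and 4.

6. If calcium holds steady, apply angiotensin II without removing the blocker. Compare peak and plateau with that day's vehicle runs. Use coverslips as replicates, because cells sharing a bath are not independent.

7. Repeat the potassium challenge with the blocker. Report an L-type contribution only when a drug that is inactive alone diminishes both responses.

8. Otherwise, remove and restore extracellular calcium to investigate store-operated and TRP channels, which offer other routes of entry.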